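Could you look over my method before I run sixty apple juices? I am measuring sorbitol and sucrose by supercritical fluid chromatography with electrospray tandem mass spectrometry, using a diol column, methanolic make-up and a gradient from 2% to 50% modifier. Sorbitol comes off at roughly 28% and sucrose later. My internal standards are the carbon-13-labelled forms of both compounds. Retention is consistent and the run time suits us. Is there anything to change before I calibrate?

You can keep your gradient. A low start causes trouble when a standard elutes early, in nearly pure CO2, where a pulsing spray can scatter its area and spoil every ratio. That would call for starting a few points below the first analyte's modifier level.

Your labelled standards elute with their analytes, at roughly 28% modifier or more, so nothing you quantify falls in that region. Add equal amounts of them to calibrants and juices, calibrate each compound against its own labelled form, and run the batch with your usual blanks and quality controls.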